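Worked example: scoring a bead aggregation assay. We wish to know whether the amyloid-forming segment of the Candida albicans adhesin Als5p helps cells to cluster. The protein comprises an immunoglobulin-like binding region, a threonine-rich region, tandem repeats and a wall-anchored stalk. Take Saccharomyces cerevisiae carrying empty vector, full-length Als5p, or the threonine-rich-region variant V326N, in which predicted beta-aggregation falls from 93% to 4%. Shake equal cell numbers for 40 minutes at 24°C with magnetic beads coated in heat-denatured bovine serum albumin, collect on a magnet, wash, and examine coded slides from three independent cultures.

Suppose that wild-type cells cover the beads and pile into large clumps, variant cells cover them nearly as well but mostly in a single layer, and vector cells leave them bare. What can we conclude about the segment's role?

Let's start with what puts a cell on the slide. To survive the magnet and wash, it must hold on either to a bead or to another retained cell. The first layer therefore reports binding to denatured albumin, and the layers above it report cell-to-cell adhesion. Bare beads with vector cells tell us that background stickiness and trapping contribute little.

Could the variant simply put less working protein on the wall? Bead coverage can saturate, so it could hide a modest reduction. But to explain the result, the loss would have to nearly abolish piling up while barely affecting attachment through the same shaking and washing. Gross misfolding or failed export should leave beads poorly covered, and we have changed just one residue, outside the binding region and the anchor. A sharp density threshold is possible, and surface staining would check it, but it is the less likely reading.

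Could the wild-type clumps be beads drawn together by the magnet, or ordinary yeast flocculation? All three strains share the same host, beads and handling. The variant also binds beads, so it has much the same opportunity to bridge them and be packed together, yet it stays in a single layer.

Now suppose the segment had no role in clustering. We would expect variant cells that coat beads nearly normally to pile up nearly normally too. Instead, the two activities separate.

We can conclude that the segment containing V326 promotes Als5p-mediated cell-to-cell clustering, while its aggregation-prone sequence is largely unnecessary for attachment to denatured albumin. Together with the predicted fall in beta-aggregation, this supports a role for amyloid-like interactions, although the assay itself measures clustering and does not show amyloid structure.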